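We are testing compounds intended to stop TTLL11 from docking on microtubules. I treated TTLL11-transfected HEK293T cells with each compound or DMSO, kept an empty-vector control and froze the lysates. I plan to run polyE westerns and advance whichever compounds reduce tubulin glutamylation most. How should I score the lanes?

Resolve α- and β-tubulin, identify each with its own antibody and score polyE only at β. TTLL11 also modifies an unknown protein between them, which stays glutamylated when mutations weaken microtubule binding. Including it, or mistaking it for β, could make you discard a working compound, even after background subtraction. Normalise β polyE to total tubulin, subtract the empty-vector ratio and divide by the corrected DMSO value, checking that enzyme expression is comparable. The evidence comes from qualitative mutant blots, so run binding-defective I594W alongside to see whether your compounds mimic it.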